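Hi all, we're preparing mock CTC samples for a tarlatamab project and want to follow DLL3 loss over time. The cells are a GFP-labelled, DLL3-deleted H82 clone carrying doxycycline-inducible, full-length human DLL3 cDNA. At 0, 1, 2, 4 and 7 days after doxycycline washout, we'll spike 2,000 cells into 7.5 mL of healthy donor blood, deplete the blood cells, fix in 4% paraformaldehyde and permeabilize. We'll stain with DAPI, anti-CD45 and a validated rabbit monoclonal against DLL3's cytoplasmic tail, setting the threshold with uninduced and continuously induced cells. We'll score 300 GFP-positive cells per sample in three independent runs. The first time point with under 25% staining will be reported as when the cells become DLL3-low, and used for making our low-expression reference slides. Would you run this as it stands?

Tarlatamab binds the outside of DLL3, while our antibody sees the tail in permeabilized cells, so we should first ask whether that mismatch matters. We will count intracellular protein along with surface protein, and staining could outlast the target available to the drug. That would matter if we were claiming the time at which cells escape killing. But we are choosing cells for fixed, low-expression reference slides, and staining in fixed cells is the property those slides need. A lingering tail fragment would likewise tend to postpone our chosen day, without making bright cells look low.

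Next, could we lose sight of cells as their DLL3 falls? We enrich by removing blood cells and identify our cells by GFP, so neither step depends on DLL3. The deletion removes endogenous expression, the full-length construct contains the epitope, and the uninduced control accounts for background and promoter leak. Scoring 300 of 2,000 cells requires 15% recovery, which is reasonable for depletion.

Then we can ask whether the cutoff is measurable. With 300 cells, the sampling error near 25% is about 2.5 percentage points, and three runs will show how reproducible the crossing is. The gaps between days limit our resolution, but we are reporting the first sampled day below a threshold, and that does not require a half-life. Residual doxycycline could slow the decline, yet a week of turnover and dilution by division gives it reasonable room, and any lag is part of the washout procedure we will also use to make the slides. If the cells never crossed, we would see that directly.

So yes, we can run it as it stands, and I am fairly confident it will identify a suitable day for making the reference slides.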